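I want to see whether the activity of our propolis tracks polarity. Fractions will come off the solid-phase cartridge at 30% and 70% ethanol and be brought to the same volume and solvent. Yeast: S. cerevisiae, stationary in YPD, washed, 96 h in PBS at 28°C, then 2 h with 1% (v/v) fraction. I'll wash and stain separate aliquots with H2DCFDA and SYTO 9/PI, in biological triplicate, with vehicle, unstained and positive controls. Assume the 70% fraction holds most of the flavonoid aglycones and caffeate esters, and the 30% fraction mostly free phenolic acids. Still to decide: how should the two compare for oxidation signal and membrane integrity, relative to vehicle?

H2DCFDA is deacetylated inside cells and fluoresces when oxidised. Because the cells are washed before staining, a fraction will mainly affect the signal through compounds that have entered or remained bound to them. SYTO 9 stains cells generally, whereas PI enters only those with damaged membranes.

Uptake should therefore separate the fractions. Free phenolic acids have pKa values of roughly 4 to 5, so in PBS they are more than 99% ionised and cross membranes poorly. Flavonoid aglycones and caffeate esters are more lipophilic and retain a substantial uncharged share, allowing them to partition into cells within 2 h. The caffeate esters also carry a catechol group, which makes them good radical scavengers.

Could four days of starvation make the cells too resistant to show a difference? Stationary yeast do tolerate stress better than growing yeast, but they still generate oxidants and take up lipophilic molecules by passive diffusion. Both fractions and the vehicle are tested on cells in the same state, and the positive controls will show whether each stain responds. Starvation could alter the size of the effect, but there is little reason for it to reverse the ranking, so the model suits this comparison.

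I expect the 70% fraction to lower the oxidation signal relative to vehicle, with the 30% fraction giving little or no reduction. The size of the drop will depend on how concentrated the fractions are. Membrane integrity should stay close to vehicle for both, since a 2 h exposure at a hundredfold dilution is unlikely to permeabilise these cells at ordinary extract strengths. Lower fluorescence with an unchanged PI-positive proportion would indicate reduced oxidation in intact cells, placing the cellular antioxidant activity in the less polar fraction.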